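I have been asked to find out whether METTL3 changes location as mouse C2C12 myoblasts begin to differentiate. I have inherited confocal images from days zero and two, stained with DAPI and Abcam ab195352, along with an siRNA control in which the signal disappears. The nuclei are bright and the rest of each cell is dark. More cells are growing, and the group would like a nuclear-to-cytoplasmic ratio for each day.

Before I draw any masks, I need to know whether this stain can supply my denominator. In immunofluorescence, ab195352 sees nuclear METTL3 but largely misses the cytoplasmic pool, even though it detects both on denaturing blots. The siRNA control tells me that the visible signal is METTL3. It cannot tell me about protein that never stained. These images would probably give inflated ratios and could hide a real shift, and no processing will recover it. I need to stain again.

First, I will order Proteintech 15073-1-AP, which stains both pools. I will titrate it on control and METTL3-depleted myoblasts and keep the dilution that best separates them in both compartments, so that I do not count haze as protein.

Second, I need cells with known cytoplasmic METTL3. Breast cancer cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours are a reasonable positive control. I cannot assume that myoblasts respond likewise.

Third, I will fractionate parallel dishes from every condition and blot whole-cell, nuclear and cytoplasmic lysates for METTL3, with lamin B1 and tubulin as purity markers. Our Abcam vial is fine for that.

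Fourth, if transfection works, I will express tagged METTL3 in depleted cells and check that the tag and the new antibody show the same shift with my fixation.

Finally, once I can see the positive control, I will calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) for each cell, and also plot each compartment separately.

The images and blots should agree in direction, though their numbers may differ. If clean cytoplasmic fractions gain METTL3 while the staining stays flat, I will suspect the antibody. The evidence for this difference between antibodies comes from one laboratory, so these controls are also how I will validate our lot in mouse muscle cells.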